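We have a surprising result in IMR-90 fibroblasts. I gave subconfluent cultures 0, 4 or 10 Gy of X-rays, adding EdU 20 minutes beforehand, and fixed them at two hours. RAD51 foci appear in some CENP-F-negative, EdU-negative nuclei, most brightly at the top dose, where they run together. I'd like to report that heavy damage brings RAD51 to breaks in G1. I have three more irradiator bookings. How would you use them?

Spend all three testing whether those nuclei were in G1 when exposed. Even after 10 Gy, a G2 or mitotic fibroblast can divide before fixation, leaving two damaged, CENP-F-negative daughters. It finished replicating before your EdU arrived, so neither daughter is labeled. Plain repeats would reproduce the ambiguity.

At each booking, split every dose, including zero, between vehicle and 50 ng/mL nocodazole. Treat from an hour before the X-rays through fixation, including any medium change. Check that treated shams collect mitoses but lack anaphases and telophases.

Keep EdU present and measure about 200 unlabeled, CENP-F-negative, 2N interphase nuclei per condition. Record the positive fraction and, since your foci merge, total focus area multiplied by mean focus intensity per nucleus. Subtract the matching zero-dose values.

If nocodazole removes the G1 signal while S/G2 nuclei still form foci, the damage probably came through mitosis. Any induced signal that survives supports G1 recruitment, especially if RPA staining shows resection there. Evidence on how much division contributes is thin, so let this comparison decide your claim.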